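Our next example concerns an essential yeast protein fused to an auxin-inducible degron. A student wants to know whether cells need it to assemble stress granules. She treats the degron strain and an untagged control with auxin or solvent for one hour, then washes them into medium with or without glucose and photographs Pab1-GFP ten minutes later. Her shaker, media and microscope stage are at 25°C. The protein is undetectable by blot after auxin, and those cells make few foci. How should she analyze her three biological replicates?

She should make the standard comparison with her controls. You might hesitate over the hour of pretreatment, so let's recall when that causes trouble. With temperature-sensitive mutants, people often spend that hour at 37°C, and the heat can suppress starvation granules all by itself. That is why we give those strains only about ten minutes in prewarmed medium. But look at her temperatures. Everything is at 25°C, and auxin does the inactivating. There is no heat exposure to reduce, and cutting the hour short might just leave some protein behind.

So let's go through the analysis. First, she has someone code the images, so that she doesn't know which sample she is looking at. She scores at least a hundred cells for every condition in every replicate, and records the percentage that contain foci.

Second, she takes each starved percentage and subtracts its matching fed percentage. We call that induction. It removes whatever foci were present anyway or arose from handling. She now has four values per replicate, because she has two strains, each with auxin and with solvent.

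Third, within each strain, she subtracts induction with auxin from induction with solvent. In the untagged strain, that tells her what the chemical does alone. In the degron strain, it tells her what the chemical and the loss of the protein do together.

Fourth, she asks whether those two drops differ, which is a strain-by-treatment interaction. Remember that her independent units are the cultures, however many cells she counts.

If the degron strain loses substantially more induction, she can take the result at face value. Her blot has already shown that depletion worked, so she can conclude that the protein is needed for normal granule formation ten minutes after glucose withdrawal. Her protocol can stay as it is.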